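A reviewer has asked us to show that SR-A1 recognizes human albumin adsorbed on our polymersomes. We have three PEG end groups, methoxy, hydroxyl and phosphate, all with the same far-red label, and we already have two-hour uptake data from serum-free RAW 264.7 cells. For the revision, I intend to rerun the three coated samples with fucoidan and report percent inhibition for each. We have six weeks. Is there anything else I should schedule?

Schedule the three uncoated samples as well, making twelve conditions: three end groups, with or without albumin, with or without fucoidan. In your system, expect saturating fucoidan to push bare polymersome uptake upward on all three surfaces. Percent inhibition from coated samples alone would mix that effect with receptor competition, and could come out at zero despite real recognition. The mechanism is unresolved and the evidence is narrow, so you must measure the increase in your own cultures.

Begin with a fucoidan titration on both bare and coated material, using washed cells and no serum to keep stray protein off the particles. Take it to saturation, including a half-hour preincubation at 2.5 mg/mL, because smaller amounts may reveal no inhibition. At the selected concentration, stain for viability and surface SR-A1.

Next, run all twelve conditions together in each biological replicate, with matching cell-only blanks. From the blank-corrected medians, calculate R = fucoidan / vehicle within that replicate. For each end group, test the interaction of coating with fucoidan on log fluorescence, and plot bare and coated R side by side. Their quotient, R(coated)/R(bare), can accompany the plot, provided you explain that it assumes equal enhancement and is not a validated receptor-dependent fraction.

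The persuasive outcome is a reversal, in which fucoidan raises bare uptake but lowers coated uptake. Parallel rises give the reviewer no evidence of albumin recognition. A bare rise beside an unmoved coated signal leaves concealed blockade possible.

Use the remaining weeks for supporting work. Collect circular dichroism spectra, since hydroxyl PEG can unfold albumin more than methoxy PEG despite being more polar. Compare zeta potentials before and after coating, as albumin may aid phosphate-particle uptake by screening charge. Finish with knockdown or antibody blockade, because fucoidan alone cannot identify SR-A1.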